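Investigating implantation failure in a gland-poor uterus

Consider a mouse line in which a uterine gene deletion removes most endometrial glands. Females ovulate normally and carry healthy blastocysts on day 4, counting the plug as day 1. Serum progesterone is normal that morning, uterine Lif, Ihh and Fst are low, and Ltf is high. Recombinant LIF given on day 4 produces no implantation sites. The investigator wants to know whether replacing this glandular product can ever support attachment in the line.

LIF triggers attachment only in a primed uterus. Low progesterone targets with high Ltf indicate incomplete priming, whatever the serum hormone level. Because priming may simply be slow, failure on day 4 leaves the question open.

The injection should follow the mutant's own state. Profile Ihh, Hdc, Fst and Ltf on days 4 and 5, and choose the day that best matches day 4 controls. Where this is day 5, administer 50 µg LIF intraperitoneally at 09:00 and score blue bands and COX2 staining on day 6. Vehicle-treated mutants collected simultaneously reveal any unaided implantation. The one-day lag rests on a single line and needs checking in others. Targets that never recover argue against waiting.

Attachment does not guarantee normal decidualization. Induced diapause tests whether longer priming supplies what is missing. Both genotypes are ovariectomized on the morning of day 4 and maintained from day 5 on 2 mg subcutaneous progesterone daily. On day 9 they receive 25 ng estradiol subcutaneously and 50 µg LIF. Attachment is scored on day 10, and decidualization on days 11 and 13.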